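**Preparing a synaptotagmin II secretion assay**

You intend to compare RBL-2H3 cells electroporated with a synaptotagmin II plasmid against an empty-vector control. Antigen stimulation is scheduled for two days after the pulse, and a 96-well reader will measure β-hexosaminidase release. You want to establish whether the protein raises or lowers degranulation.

Every cell contributes to a well's reading, but typically only half express the plasmid. Assaying that mixture directly can give a false negative. One day of G418 enriches expressers to roughly 90% and can unmask an effect. Depletion of untransfected cells is the probable cause, although stronger expression in survivors may play a part.

Check both plasmids for mammalian neomycin resistance and use at least double the cells. At 24 hours, add 0.6 mg/ml G418 to construct and control alike. At 48 hours, compare stimulated and spontaneous release using equal viable counts.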